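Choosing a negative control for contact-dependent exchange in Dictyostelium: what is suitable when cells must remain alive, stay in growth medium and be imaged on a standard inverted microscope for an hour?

Use a 0.4 µm pore culture insert, with labelled donors on the membrane and recipients on a glass-bottom well beneath. The cells share medium but cannot touch, and the recipients remain easy to image. Avoid pores of 3 µm or more, which amoebae may squeeze through.

Let the cells settle for 20 to 30 minutes, then image at about 22 °C alongside a directly mixed culture with matching cell numbers and volume. Keep the membrane about 1 mm above the glass. Low-fluorescence growth medium helps because HL5 is strongly autofluorescent.

The insert also reduces delivery of large vesicles and debris, so pair it with recipients given donor-conditioned medium, cleared of cells at about 500 g for five minutes. Include recipients alone to set the background.

There are two good alternatives:

- A removable two-well silicone insert leaves a gap of about 500 µm, which is better if you need both populations in one focal plane. Remove it just before imaging and exclude cells that meet.
- Sparse co-culture needs no special equipment. Image every 15 to 30 seconds and compare recipients that touched a donor with those that did not.

Avoid relying on actin inhibitors, since they also block macropinocytosis and phagocytosis, and latrunculin can increase nanotube connections in Dictyostelium. If you need an extra arm without nanotubes, use 50 µM cytochalasin D and check live that they are gone. If donors are dye-labelled, test their final wash on recipients, because carryover easily mimics exchange.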